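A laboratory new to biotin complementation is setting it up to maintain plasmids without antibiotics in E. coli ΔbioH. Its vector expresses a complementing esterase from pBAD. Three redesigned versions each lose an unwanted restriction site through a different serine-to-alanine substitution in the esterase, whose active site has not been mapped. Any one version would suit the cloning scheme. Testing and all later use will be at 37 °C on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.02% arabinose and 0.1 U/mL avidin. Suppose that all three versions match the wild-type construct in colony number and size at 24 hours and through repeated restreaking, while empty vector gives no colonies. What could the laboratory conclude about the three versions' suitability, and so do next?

My first reading is that all three versions work, but I want to see whether the colonies could have grown without useful esterase activity.

Could they be living on stray biotin? The medium is biotin-free, the Casamino acids are vitamin-free, and avidin binds traces. More decisively, the empty vector gives no colonies, which also argues against a host enzyme bypassing BioH. Stored biotin cannot explain it either. If I assume a million cells per colony, the founder's store is diluted a millionfold, and restreaking repeats that dilution. Colonies ten times smaller would not change my view.

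Could a substitution have hit the catalytic serine? With an unmapped active site, that was a reasonable worry beforehand. But losing the nucleophile should cripple an esterase, and all three versions support normal growth. Rare revertants or suppressors would give a few colonies, rather than wild-type numbers at 24 hours.

The stronger objection is that cells need very little biotin, so expression from pBAD could mask a substantial loss of activity. I therefore cannot conclude that the enzymes have wild-type kinetics, or use these plates to map the active site. Does that matter for choosing a marker? It would if later use involved less inducer, glucose repression, another temperature or another medium. Here, all later use is on the same agar at the same temperature, so whatever activity remains has already proved sufficient. Ranking the versions at lower arabinose or assaying purified protein would answer a question the laboratory does not face.

Might cross-feeding let plasmid-free cells accumulate? Avidin should intercept released biotin, and repeated restreaking shows no deterioration relative to the wild-type construct. I see nothing there that counts against any version.

I conclude, with high confidence, that all three are suitable for plasmid maintenance under the stated conditions. The laboratory should pick whichever is most convenient and proceed with its cloning, and I expect that version to select as well as the original.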